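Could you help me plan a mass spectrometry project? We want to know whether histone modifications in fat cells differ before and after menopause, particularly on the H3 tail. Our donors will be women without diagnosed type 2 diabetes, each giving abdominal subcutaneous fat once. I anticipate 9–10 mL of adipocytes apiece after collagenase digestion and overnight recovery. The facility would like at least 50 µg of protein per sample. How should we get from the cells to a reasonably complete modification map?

The customary route is to spin nuclei through sucrose/NP-40 and extract those, but its yield varies between specimens and could leave irreplaceable samples below your facility's minimum. Homogenize the whole adipocytes in acid instead. You can expect two to three times the protein, around 100 µg, carrying essentially all of the H3 and roughly 70% or more of the H2B.

On the first day, drain the washed cells and add 0.33 M sulfuric acid. Follow immediately with five strokes in a Dounce homogenizer. A 10-minute spin at 250 × g will bring the oil to the top for removal. Keep everything beneath it, resuspending the pellet in the aqueous layer, and transfer this to a fresh tube. Rotate it slowly for 2 hours at 4°C, then spin for an hour at 100,000 × g, also at 4°C. Take the supernatant to 25% trichloroacetic acid and leave it on ice overnight.

On the second day, repeat the hour-long spin and rinse the pellet with ice-cold acetone four times.

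Settle the acid volume with your first specimen. Start with a volume equal to the packed cells, and compare extract with reserved whole cells on H3 and H2B immunoblots. Load the same cell equivalents, since matching protein amounts would hide losses. Probe H1, H2A and H4 as well if your conclusions require their full recovery.

Tell the facility to expect all five histone families alongside other proteins. Staining suggests about two-thirds histone, but comigrating proteins can inflate that figure. Ask them to examine peptide coverage early, because H3 tail signals can be weak even with good recovery. Should coverage fall short, chromatographic separation of the extract is the first thing to try.

Use direct extraction for both donor groups, and compare modifications at the sites that are well covered in both.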